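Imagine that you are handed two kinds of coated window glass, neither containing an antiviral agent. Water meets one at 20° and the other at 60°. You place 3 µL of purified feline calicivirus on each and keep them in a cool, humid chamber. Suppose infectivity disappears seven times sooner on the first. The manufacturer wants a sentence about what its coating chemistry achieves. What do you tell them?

Repeat the comparison at equal virus per wetted area before crediting chemistry. Measure the footprints, set each concentration to target density × footprint / volume, time the drying and check recovery straight afterward. A gap of this size is normal for such coatings. Today you could fairly write, "Survival was sevenfold shorter, likely in part through wider spreading." Writing "the chemistry kills seven times faster" would overreach. So would "spreading explains everything," since density predicts only about twofold. Send the first sentence, with both densities, and schedule the matched run.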